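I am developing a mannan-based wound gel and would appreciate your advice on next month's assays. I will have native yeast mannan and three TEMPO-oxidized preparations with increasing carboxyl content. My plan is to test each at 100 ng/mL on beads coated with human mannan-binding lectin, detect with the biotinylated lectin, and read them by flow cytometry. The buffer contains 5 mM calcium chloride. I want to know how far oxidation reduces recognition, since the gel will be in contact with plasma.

The most useful change is to repeat the comparison at several calcium levels. In your buffer, the oxidized preparations will read lower than native mannan, and the loss will grow with oxidation. At 30 or 100 mM calcium chloride, oxidized mannan gains signal and native mannan does not, leaving a smaller but persistent gap. The evidence is limited, so rely on that direction and measure the amount yourself.

1. Make Tris-buffered saline with 0.1% Tween-20 containing 5, 30 or 100 mM calcium chloride. Add a buffer at physiological calcium, because 5 mM is already above plasma and the gap at plasma levels is not yet known.
2. Replace your single dose with twofold dilutions from 100 to 0.78 ng/mL for all four materials. Go lower if the readings stay at the top, since saturation of the native sample could obscure a change.
3. Carry each buffer through capture, washing and detection, and run polymer-free blanks in each.
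4. At each calcium level, compare blank-subtracted oxidized and native signals at the same subsaturating concentration.
5. If the gaps change, include the 5 mM buffer with an additional 75 mM sodium chloride. Its ionic strength equals that of the 30 mM buffer, so matching recovery would point to salt in general.

Do not regard the high-calcium numbers as corrected values. Calcium might interact with the carboxylates, or the salt might screen charge or change the polymer's shape, but none of these is established. At 5 mM, native mannan displaces heavily oxidized mannan from the lectin, so treat the loss there as weaker binding, while remembering that a sandwich does not measure affinity directly.

If your gaps stay level, keep the present buffer for routine work. If they shift, publish the entire series and call the loss buffer-dependent. Whichever you find, choose the preparation for your gel from the results at physiological calcium.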